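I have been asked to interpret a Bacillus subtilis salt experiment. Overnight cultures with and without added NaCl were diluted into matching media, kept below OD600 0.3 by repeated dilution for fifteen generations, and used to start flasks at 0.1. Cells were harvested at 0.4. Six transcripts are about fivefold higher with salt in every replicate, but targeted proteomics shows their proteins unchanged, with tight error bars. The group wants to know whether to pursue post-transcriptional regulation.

Two doublings would worry me if these flasks had been started from stationary cultures. An untreated overnight can induce the treatment's target genes even more than the treated one, leaving the control with protein that hides induction, despite matched media.

These inocula, however, had already grown exponentially for fifteen generations. That dilutes overnight protein roughly 30,000-fold, so the protein I am comparing reflects growth in the test conditions. The usual reading holds. I will report the six genes as candidates for post-transcriptional regulation and propose measuring their translation rates and protein half-lives.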